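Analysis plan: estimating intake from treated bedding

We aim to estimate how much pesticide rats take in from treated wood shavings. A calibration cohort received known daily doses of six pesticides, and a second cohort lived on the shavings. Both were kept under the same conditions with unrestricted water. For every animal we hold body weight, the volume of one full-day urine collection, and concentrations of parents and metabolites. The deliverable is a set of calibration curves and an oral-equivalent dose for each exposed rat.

The customary approach is to calibrate on daily output, concentration × volume, but this can loosen most of the curves and so widen the dose estimates read from them. Standardized husbandry and day-long sampling probably smooth out much of the dilution already. Volume adds collection error and leaves differences in absorption, metabolism and assay recovery untouched. Parent compounds are especially likely to suffer, and polar metabolites may gain mere hundredths of R² or also decline.

Concentration will therefore be our default. Because this expectation rests on sparse evidence, we will test each analyte before estimating any intake.

1. We will check whether volume tracks dose, in which case conversion alters the signal too.
2. Among detected values, we will center log concentration and log volume on their dose-group means and regress the former on the latter. Conversion reduces log-scale scatter only if the slope is below −0.5.
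3. We will fit both curves in the same rats and bootstrap within groups, adopting amount only for a convincing R² gain.
4. We will confirm that neighboring doses separate, and withhold point estimates wherever a curve flattens.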